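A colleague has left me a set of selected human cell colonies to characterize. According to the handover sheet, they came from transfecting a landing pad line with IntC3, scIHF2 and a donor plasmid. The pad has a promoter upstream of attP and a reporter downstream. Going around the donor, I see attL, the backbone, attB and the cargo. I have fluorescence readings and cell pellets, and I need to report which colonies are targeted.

My first instinct is to order primers for attP × attB, perhaps assuming that the backbone loops out beforehand. But this enzyme, offered both donor sites, favors attL and inserts everything. I could get blank lanes from properly targeted cells.

So I'll cut my drawing of the circle at attL and lay it into the pad. That gives flank, promoter, attP, backbone, unused attB, cargo, attL, reporter, flank, with no attR anywhere. My main reactions must run from promoter into backbone and from the far end of the cargo into the reporter.

I should look at the marker too. If it sits behind attB without its own promoter, the backbone now separates it from the pad promoter. Neither survival nor fluorescence tells me the route, and many colonies may prove untargeted.

The preference is known from only one locus and cell line, so I'll also draw attB entry and entry of a backbone-free circle, and run those PCRs on the same plate. Then I'll subclone positives, sequence both junctions, verify the internal order and count copies with a Southern fragment reaching into neighboring genomic DNA.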